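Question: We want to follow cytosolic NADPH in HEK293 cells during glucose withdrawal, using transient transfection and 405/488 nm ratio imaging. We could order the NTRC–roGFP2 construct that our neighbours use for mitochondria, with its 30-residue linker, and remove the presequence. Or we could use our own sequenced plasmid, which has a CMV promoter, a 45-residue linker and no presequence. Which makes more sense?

Best answer: Uneven expression is the familiar concern with transient transfection, but your ratio largely cancels differences in sensor amount.

What catches my eye is the choice between versions of a protein that behave differently in transport. A protein can be made normally and still miss its workplace, as when dark-kept leaf cells leave a chloroplast membrane protein in the organelle's fluid, probably for lack of a light-driven proton gradient. Your neighbours have good reason for their design, because the 45-residue fusion fails to accumulate in mitochondria or chloroplasts, while the 30-residue one reaches both.

That difference matters only when import is required. You are measuring in the cytosol, where the sensor is made. Both versions express there, and their NADPH responses in vitro are essentially the same. Use your own plasmid with its 45-residue linker, calibrate by full reduction and oxidation as usual, and start the glucose experiment.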